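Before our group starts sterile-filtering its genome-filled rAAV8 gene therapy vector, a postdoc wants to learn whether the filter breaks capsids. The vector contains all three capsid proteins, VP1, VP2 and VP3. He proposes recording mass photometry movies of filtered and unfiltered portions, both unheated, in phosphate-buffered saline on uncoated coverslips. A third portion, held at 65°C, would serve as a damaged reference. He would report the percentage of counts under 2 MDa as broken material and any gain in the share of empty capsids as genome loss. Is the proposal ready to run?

The samples are suitable, but the scoring would overstate breakage. Under these conditions, unheated full rAAV8 gives a broad band below 2 MDa even when ultracentrifugation finds nothing smaller than whole capsids. The band follows capsids leaving the glass, and those brief contacts are its likely source, although traces of real material could contribute.

The heated reference cannot anchor the scale either. Above about 60°C, full rAAV8 containing VP1 and VP2 sticks to glass. Departures drop from roughly 40% of events to about 5% or less and the band recedes, so subtracting unheated counts from heated ones is invalid.

I would ask for these revisions.

1. Most importantly, display negative masses, which represent departures, beside the positive landings. For each portion, count events in the capsid mass window and its negative mirror, and calculate departures/(landings + departures).
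2. Record matching buffer alone. If it gives the same band, troubleshoot the buffer or instrument. A band that appears at both signs, needs capsids and follows departures cannot be removed by subtracting the blank.
3. Assign fragments only if sedimentation velocity ultracentrifugation (20,000 rpm, 20°C, 230 and 260 nm) shows smaller species.
4. Use nuclease wherever departures are rare or a distinct positive peak appears, since rAAV8 heated to 65°C can release genomes that register around 0.7–1 MDa. Incubate 17 μL sample, 2.0 μL 10× DNase I buffer and 1.0 μL Benzonase for 30 minutes at 37°C, beside a tube with water replacing enzyme. A genome-sized peak lost only with enzyme is DNA. Anything surviving needs ultracentrifugation or stays unassigned.
5. Count empties with and without digestion, which uncovers additional ones. Their share also grows when full capsids aggregate or disintegrate while existing empties survive. Therefore, use independently verified empty-free vector, or follow each population against an internal standard such as pBR322 plasmid on aminosilane-coated glass. Set the detection threshold at a full-only control's mean apparent empty fraction plus three standard deviations.

Run the revised plan, and let the sedimentation comparison decide whether filtering creates fragments.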